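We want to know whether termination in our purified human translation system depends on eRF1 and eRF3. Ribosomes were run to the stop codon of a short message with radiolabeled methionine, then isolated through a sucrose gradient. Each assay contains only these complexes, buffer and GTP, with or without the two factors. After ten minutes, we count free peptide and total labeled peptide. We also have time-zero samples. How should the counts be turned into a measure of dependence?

Compare the released fractions directly. Omitting release factors can mislead during hours of complete translation, apparently because mismatched aminoacyl-tRNAs decode the stop and yield longer, active reporters. That route requires free tRNAs and elongation factors, and these isolated complexes have neither available.

Free counts therefore equal starting background plus spontaneous hydrolysis plus factor-driven release. For each tube, calculate (free counts − time-zero free counts) / total counts. Subtracting the value without factors leaves factor-driven release. Omission results vary among laboratories, so check that your factor-free tube stays near background.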